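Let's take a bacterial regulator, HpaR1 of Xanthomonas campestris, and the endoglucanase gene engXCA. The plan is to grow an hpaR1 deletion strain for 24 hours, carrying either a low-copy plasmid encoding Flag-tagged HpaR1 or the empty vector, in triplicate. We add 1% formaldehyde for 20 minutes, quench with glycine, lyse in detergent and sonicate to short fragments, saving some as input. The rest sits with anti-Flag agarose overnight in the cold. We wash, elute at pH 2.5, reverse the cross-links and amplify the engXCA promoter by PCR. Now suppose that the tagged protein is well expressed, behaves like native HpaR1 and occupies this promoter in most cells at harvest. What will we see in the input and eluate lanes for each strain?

If this experiment misled you, the likeliest route would be an eluate band that did not reflect binding at this promoter. Cross-linked material can stick to agarose, and endpoint PCR can amplify a trace of it. However, your empty-vector strain goes through the same fixation, beads and washes, so indiscriminate carry-over would appear there too. To erase the contrast, it would have to approach the specific recovery, which is unlikely with short fragments, proper washing and a promoter occupied in most cells.

What that control cannot see is tagged HpaR1 becoming cross-linked to DNA at random. Low-copy expression and native behaviour make this a small contribution compared with an occupied site. Amplifying a distant, unbound locus would check it directly, but I would not expect it to change the result.

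Working backwards from a blank eluate despite good inputs, I would look at capture and elution. Formaldehyde can modify the lysines in Flag, and acid can depurinate DNA. Either would have to remove nearly all the amplifiable target to defeat PCR. Twenty minutes in 1% formaldehyde is an ordinary fixation for bacterial Flag pull-downs, and a brief exposure to pH 2.5 does little damage to a short amplicon. Just neutralise the eluate promptly, before heating to reverse the cross-links.

You should see the expected engXCA promoter band in both input lanes at similar intensity, because deleting hpaR1 leaves that promoter intact. The Flag-HpaR1 eluate should give a clear band of the same size, while the empty-vector eluate should give none, or only a faint one at high cycle numbers. That pattern would support HpaR1 occupying the engXCA promoter region in the cell.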